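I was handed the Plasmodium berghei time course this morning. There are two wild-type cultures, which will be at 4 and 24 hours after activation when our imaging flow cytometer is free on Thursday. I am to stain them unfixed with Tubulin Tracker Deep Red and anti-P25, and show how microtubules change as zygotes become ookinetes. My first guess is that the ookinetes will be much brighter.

Fluorescence arises only where dye reaches polymer, so my guess is probably backwards. Intact zygotes admit this probe, whereas intact 24-hour ookinetes stay nearly dark despite their microtubules. I will give the ookinetes 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain. Only some should label, so I will record that fraction and compare patterns, since brightness cannot measure polymer across stages. The evidence is limited and other labs' experience varies, so I will check against an untreated aliquot, looking for peripheral signal that appears only after treatment.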